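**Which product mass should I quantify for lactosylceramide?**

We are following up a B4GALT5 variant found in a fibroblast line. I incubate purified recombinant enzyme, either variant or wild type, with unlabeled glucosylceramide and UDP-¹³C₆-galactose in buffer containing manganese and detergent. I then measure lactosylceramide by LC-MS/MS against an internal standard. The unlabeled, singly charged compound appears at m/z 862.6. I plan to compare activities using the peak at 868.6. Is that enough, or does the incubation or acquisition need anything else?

Yes, that is enough, and M+6 is the right product to quantify.

Extra precautions arise when living fibroblasts are fed labeled galactose. Those cells epimerize UDP-galactose to UDP-glucose and build lactosylceramide with two heavy hexoses, so M+12 dominates. They are also best kept in 25 mM glucose, since limited evidence suggests that restricting it weakens labeling.

Your reaction uses purified enzyme and ready-made, unlabeled glucosylceramide. Nothing in the tube epimerizes the donor or makes new acceptor, so each product molecule receives exactly one labeled hexose. There is also no cell metabolism for glucose to support, and adding it would serve no purpose.

Go ahead with 862.6 + 6.02, which rounds to 868.6. Include a blank without enzyme, subtract its background, and convert the ratio of product to internal standard into an amount with your calibration curve. Take several early time points to confirm that formation is linear. Then divide each slope by the amount of enzyme and compare variant with wild type at identical donor and acceptor concentrations.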